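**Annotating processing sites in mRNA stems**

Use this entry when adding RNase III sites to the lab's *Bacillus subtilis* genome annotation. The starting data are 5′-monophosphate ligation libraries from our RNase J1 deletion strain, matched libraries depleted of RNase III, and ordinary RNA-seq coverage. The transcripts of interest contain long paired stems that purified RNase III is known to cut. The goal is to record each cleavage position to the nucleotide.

Read these sites directly from the peaks. A correction is needed in this strain when a cut leaves a 5′-hydroxyl, as EndoA and the glmS ribozyme do. An unidentified activity removes two nucleotides from those products, so they appear at +3 instead of +1, the first nucleotide after the cut. RNase III leaves a 5′-monophosphate, which is ligatable as made and normally maps to +1.

1. Count read starts by position and strand. The first base after the adapter identifies the captured RNA end.
2. Calculate local enrichment. Take the 90% winsorized mean over the downstream 50 nt, leaving out the nearest two, and divide the position's count by it. Winsorizing keeps another spike from dominating the background.
3. Retain positions with enrichment above 7.5 and more than 10 reads per million coding-sequence reads. These starting thresholds exclude weak peaks and high ratios caused by sparse coverage.
4. Examine nearby peaks before combining any. RNase III can cut both arms of a stem, and each cut needs its own entry.
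5. Compare with the depleted sample, normalizing to local RNA abundance. A true product should decline relative to its transcript, which distinguishes lost cleavage from reduced expression.
6. Place the sites on the predicted fold. Paired cuts typically leave 2-nt 3′ overhangs. That stagger reflects the enzyme's geometry and calls for no change to either coordinate.
7. Where confirmation is needed, consult 3′ ends from the strain lacking the four known 3′ exonucleases, which preserves upstream fragments. A directly ligatable 3′ end abutting the 5′ peak supports an untrimmed cut.
8. Enter the peak as +1 and the bond immediately upstream as the cleavage site. Subtracting two nucleotides would displace a correct assignment, and no kinase-treated library is needed to see these ends.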